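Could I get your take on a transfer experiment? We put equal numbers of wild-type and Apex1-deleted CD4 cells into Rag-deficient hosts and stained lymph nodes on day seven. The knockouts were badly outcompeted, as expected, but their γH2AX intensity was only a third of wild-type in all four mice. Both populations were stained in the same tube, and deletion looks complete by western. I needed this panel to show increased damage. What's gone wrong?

Probably nothing went wrong. Lower γH2AX is what I'd expect here: healthy proliferating T cells stain strongly, and Apex1 loss can reduce that signal even as abasic sites and apoptosis increase. Same-tube staining and agreement across four mice suggest a real difference. The direction isn't consistent between labs, though, so confirm the damage by measuring lesions directly. Three things could contribute, and their relative weight is uncertain:

1. The damage may be of a kind that γH2AX misses. It reports signalling at breaks and stressed forks, and abasic sites leave the backbone intact until cut, so losing APE1, the cutting enzyme, plausibly removes a source of signal. Measure abasic sites in sorted cells with an aldehyde-reactive probe assay, or use a comet assay with and without added APE1.

2. The knockouts are probably cycling less. Wild-type cells proliferate hard in Rag-deficient hosts, and replication itself raises γH2AX. Compare the genotypes within the same division and cell cycle phase. If the gap closes, proliferation probably explains it. If it persists, reduced repair signalling is more plausible.

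3. The most damaged cells may have died by day seven, leaving quiet survivors or cells that escaped deletion. Stain for cleaved caspase-3 and annexin V around day five. If your western was on the input cells, check deletion in the recovered ones too.

Start with your existing files by comparing γH2AX in gates matched for forward scatter, and for Ki-67 or CD44 if you included them. Smaller knockouts and a shrinking gap would favour reduced cycling. Check compensation from the congenic markers while you're there, since spillover could affect just one population.

Next time, label both populations with CellTrace Violet and harvest on days four to five as well as day seven. At the early harvest, sort by genotype and division for the abasic site assay, expecting the largest excess beyond two divisions. Give 1 mg of EdU intraperitoneally one to two hours before harvest, then stain for EdU, γH2AX and DNA content. Compare EdU-positive cells directly, and record absolute cell numbers. Treat an aliquot with 10 µM etoposide for two hours to confirm that the knockouts can mount a γH2AX response.

If too few knockouts come back, activate them in vitro and measure at 48 to 72 hours, when you'll have enough for the abasic site assay. For now, report impaired expansion with lower bulk γH2AX, since this panel can't support a claim of increased damage. More abasic sites and apoptosis would show failed repair, even with low γH2AX.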